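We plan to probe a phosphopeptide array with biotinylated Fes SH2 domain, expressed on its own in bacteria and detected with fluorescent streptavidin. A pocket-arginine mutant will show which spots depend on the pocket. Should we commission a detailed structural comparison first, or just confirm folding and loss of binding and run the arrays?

A supposedly selective mutant misleads when it breaks a second contact that also feeds the readout. A bacterial small RNA, for instance, can use the same bases at two messenger sites, so that one mutation severs both. In whole Fes, the arginine mutation can disturb the SH2 surface that activates the kinase, so lost activity may overstate the need for ligand.

Your probe has no kinase domain to activate, and you're measuring binding itself. Take the second option. Check the fold with a thermal melt, confirm that a known phosphopeptide no longer binds, and probe duplicate arrays at equal protein concentrations. Score spots that disappear with the mutant as pocket-dependent.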